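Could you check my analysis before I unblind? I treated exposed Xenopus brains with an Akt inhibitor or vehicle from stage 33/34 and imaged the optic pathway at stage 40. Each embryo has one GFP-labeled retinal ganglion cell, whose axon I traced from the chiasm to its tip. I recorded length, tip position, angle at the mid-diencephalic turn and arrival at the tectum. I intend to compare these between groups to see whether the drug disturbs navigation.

Those scores suit your experiment. They can mislead when a whole tract is filled, because axons that reach the tectum supply a normal angle and length even when many neighbors have stopped at the turn. You have followed one axon per embryo to its tip, so any axon that stops is already recorded as a failure to arrive.

Go ahead with the embryo as your unit. Compare the proportion reaching the tectum using Fisher's exact test, or logistic regression with a clutch term if you used several clutches. Keep every fully traced axon in the denominator, however short.

Next, plot lengths and tip positions relative to the turn. Tips gathered there suggest a local guidance problem, whereas tips spread along the route suggest slower growth, which older embryos would help confirm. Compare angles among axons that extend far enough to have one, and state how many did not. Report straying separately.

There is no reason to add tract widths, since the thickness of a lone axon says nothing about how many got through.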